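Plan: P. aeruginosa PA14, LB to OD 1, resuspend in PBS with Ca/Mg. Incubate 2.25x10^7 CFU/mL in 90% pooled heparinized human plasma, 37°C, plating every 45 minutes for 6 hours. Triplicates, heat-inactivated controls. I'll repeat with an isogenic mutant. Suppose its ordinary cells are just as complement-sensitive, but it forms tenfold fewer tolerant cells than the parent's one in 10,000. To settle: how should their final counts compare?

One in 10,000 of the inoculum is 2,250 CFU/mL for the parent, and one in 100,000 is 225 CFU/mL for the mutant. Those tails will show only if killing continues until the ordinary cells are gone, so could this inoculum exhaust the complement first?

Plasma holds roughly 1 mg/mL C3, or about 10^8 molecules per bacterium here, and roughly 10^7 per bacterium of each terminal component. Killing should take only hundreds to thousands of membrane attack complexes per cell, leaving a large excess even with wasteful activation. Heparin at ordinary anticoagulant levels leaves substantial activity, and most killing should happen early, before much decay. Exhaustion is not a realistic source of survivors at this density.

Both strains should therefore fall at the same initial rate and then level off, while the heat-inactivated controls hold steady or grow. Plating 100 µL undiluted will give countable numbers, about 225 and 22 colonies.

The mutant should finish about tenfold below the parent, at roughly 2×10^2 versus 2×10^3 CFU/mL, assuming their tolerant cells persist equally well.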